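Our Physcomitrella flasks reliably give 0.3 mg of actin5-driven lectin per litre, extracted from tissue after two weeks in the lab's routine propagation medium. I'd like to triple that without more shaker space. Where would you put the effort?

I'd put the effort into the medium: leave out any sugar and test auxin. Propagation media often contain glucose or sucrose, and at 1% these can cost most of an actin5-driven product over two to three weeks, without necessarily adding growth. Auxin can raise it severalfold, even though both induce caulonema.

1. Compare your medium with sugar-free Knop plus microelements in the light, each with and without 10 µM of the auxin NAA, added in the first three days. The gain for your lectin is uncertain, and auxin can reduce biomass. Also try 5 mM ammonium tartrate for growth, buffered with MES near pH 5.8. Small triplicate flasks will do.

2. Run this as a time course, since an early sample can miss the loss in sugar. Sample at days 5, 7, 10 and 14 for dry weight and lectin, and judge by milligrams per litre per day. Reaching the same titre in seven days would already double your output. Assay the medium too, especially if the lectin has a signal peptide.

3. Blend starters weekly and try two and four times your usual inoculum. Count the tissue needed for reseeding against the yield.

4. Check recovery by blotting the pellet. Lectins can bind wall debris, and 0.1 to 0.2 M competing sugar in the extraction buffer may release product that you currently discard. Remove it before any carbohydrate affinity step.

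Together these could plausibly triple output. If they fall short, use bottles bubbled with sterile air on a lit shelf, ideally with 2% CO2, which need no shaker. I'd leave new constructs until last, because they take months.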